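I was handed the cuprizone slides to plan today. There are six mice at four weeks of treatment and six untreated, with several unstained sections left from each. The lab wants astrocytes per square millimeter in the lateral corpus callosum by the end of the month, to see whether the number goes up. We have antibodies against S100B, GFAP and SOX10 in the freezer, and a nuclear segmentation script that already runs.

Ordinarily I'd feed S100B into the script, but this far lateral it could drop a third or more of the GFAP-positive cells, however well it performs at the midline. Cells switching it on would look like new astrocytes.

So coverage decides, and I'm leaning toward GFAP despite the awkward scoring. The evidence is narrow, so I'll triple-stain spares from both groups and see what share of SOX10-negative, marker-positive cells each antibody finds in my lateral fields. I'll take whichever stays high in both, even if I must count by hand.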